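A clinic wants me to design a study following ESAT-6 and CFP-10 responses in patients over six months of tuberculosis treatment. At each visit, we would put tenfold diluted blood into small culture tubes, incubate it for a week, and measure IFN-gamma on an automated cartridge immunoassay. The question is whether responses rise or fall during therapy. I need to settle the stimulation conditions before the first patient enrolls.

Ordinarily I would choose 15-mer pools, but they could leave me tracking readings near zero. In healthy exposed adults, week-long 1:10 blood usually makes little IFN-gamma with these peptides and much more with the recombinant proteins. That isn't established in patients, and findings differ from lab to lab. Before enrollment, I'll check both formats in a few known responders, including patients, and in unexposed donors, adding an irrelevant protein with similar endotoxin. My starting choice is each protein at 5 µg/mL, with the format kept constant across visits.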